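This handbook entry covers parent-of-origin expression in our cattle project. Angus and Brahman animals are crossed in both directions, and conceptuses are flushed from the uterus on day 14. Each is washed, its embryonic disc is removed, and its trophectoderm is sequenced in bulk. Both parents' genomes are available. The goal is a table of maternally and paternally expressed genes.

1. Note the collection stage, because it determines whose cells were sequenced. Where trophoblast has invaded the uterus, adjoining maternal cells enter the sample, and their specialized transcripts can mimic imprinting even after correction against bulk decidua. Day 14 cattle conceptuses float free and have no such interface, so the standard analysis applies.
2. Select autosomal variants whose parental origin is clear from the genotypes, since neither breed is inbred.
3. Align to a variant-masked genome and count the reads for each allele. Masking reduces the advantage of the reference allele.
4. Subtract the Angus allele's share when it comes from the bull from its share when it comes from the cow. A breed effect cancels, while a parental effect remains.
5. Test this difference across conceptuses and control the false discovery rate. Reads from one conceptus are not independent biological replicates.
6. Report significant, replicated genes with an absolute bias of at least 0.4. Use the same standard for both parents and subtract no uterine reference, because there is no attached maternal tissue to account for.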